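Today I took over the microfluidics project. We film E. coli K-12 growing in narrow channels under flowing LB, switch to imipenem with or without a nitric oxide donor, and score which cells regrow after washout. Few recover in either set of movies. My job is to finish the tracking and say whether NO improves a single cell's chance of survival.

More tracking won't resolve this, because LB may let NO-treated cells keep enough proton motive force to be killed. I'll grow and treat cells in parallel channels fed minimal medium with 0.4% glucose, at unchanged doses, and compare log10(fraction recovering with both / fraction with imipenem) between feeds. Nonlethal CCCP, around 50 µM, will be my uncoupled positive control. I'll measure depolarization with DiSC3(5) in matched suspensions after 15 minutes of NO, against untreated and depolarized references. The explanation is provisional, so I want to see depolarization and recovery increase together.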